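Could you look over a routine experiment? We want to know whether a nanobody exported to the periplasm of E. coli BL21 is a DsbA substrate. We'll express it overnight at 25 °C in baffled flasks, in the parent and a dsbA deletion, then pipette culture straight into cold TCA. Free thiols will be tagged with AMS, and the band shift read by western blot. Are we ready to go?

Most people would ask about oxidation during lysis, but your direct acid quench takes care of that.

I'd look instead at inferring an enzyme's role from the amount of finished product. When something else can complete the same step, product piles up regardless. People making phosphoproteins in bacteria that lack a termination factor get caught this way: ordinary amino acids go in where phosphoserine insertion fails, so full-length protein is plentiful though mostly unphosphorylated.

Your oxidized band could be equally uninformative. Baffled flasks supply abundant oxygen, and an overnight run allows hours for a slow reaction, probably air oxidation, to close the disulfide. You might then decide that DsbA ignores a protein it normally handles.

Some native substrates do oxidize without DsbA in aerated cultures, so steady-state trapping underrates their dependence even in matched flasks. For your nanobody that's a suspicion, and you should build in the test. Alongside the flasks, grow and express both strains in completely filled, sealed 15 mL screw-cap tubes. Start thinly, include inducer before sealing, and use spare tubes to pick a harvest time before growth levels off. Sample the flasks at a similar density too. If oxygen is hiding the dependence, the reduced band should increase in the sealed mutant while the sealed parent stays oxidized.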